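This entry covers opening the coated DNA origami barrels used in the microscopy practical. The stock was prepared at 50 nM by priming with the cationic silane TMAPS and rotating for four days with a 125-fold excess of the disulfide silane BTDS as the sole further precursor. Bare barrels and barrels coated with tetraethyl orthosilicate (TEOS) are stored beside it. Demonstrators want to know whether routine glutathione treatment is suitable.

1. Proceed with routine reduction. Disulfide coatings can resist glutathione when TEOS shares the growth reaction, probably because it builds an uncleavable network first. This shell grew without TEOS, so that concern does not apply.
2. Incubate aliquots for three hours with and without fresh 10 mM glutathione, which cleaves disulfides, then wash.
3. Reveal lost protection with at least three hours in magnesium-free Tris-acetate-EDTA, including both reference stocks.
4. Check a gel, since outcomes vary among laboratories. Only bare and reduced BTDS barrels should disassemble.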